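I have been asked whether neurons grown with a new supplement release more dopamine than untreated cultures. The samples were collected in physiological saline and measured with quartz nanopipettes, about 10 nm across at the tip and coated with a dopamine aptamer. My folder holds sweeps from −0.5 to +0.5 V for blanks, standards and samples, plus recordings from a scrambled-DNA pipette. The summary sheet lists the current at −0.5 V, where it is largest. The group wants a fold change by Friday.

A fold change taken from that sheet could report no difference even if release has changed, because the larger current may barely track dopamine.

This aptamer contracts on binding. Its charge becomes denser, which strengthens rectification, pushing the large current up and the small one down. The tighter layer is also thought to slow ions, pulling both down. The effects therefore nearly cancel in the column I was given and add at the other polarity. Here is what I need to do.

1. I will confirm the branches. With the inner electrode referenced to the bath, positive bias should pass less current, and r = log10(|I(+V)|/|I(−V)|) should be around −0.5 for a good coating.

2. I will check the geometry. A 5 nm radius roughly matches the layer thickness, whereas any tip near 20 nm across might not respond.

3. I will fix the expected sign. Contraction means a fall, on the order of 10%. An unfamiliar aptamer would need quartz crystal microbalance measurements or molecular dynamics first, since expansion gives a rise.

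4. Most importantly, I will rebuild each pipette's calibration at +0.5 V, using S = (|I| − |Iblank|)/|Iblank|.

5. I will verify that dopamine makes r more negative, leaves negative bias nearly flat and does nothing to the scrambled pipette. Cancellation has only narrow evidence behind it, so our standards must confirm it.

6. I will convert samples to concentrations only where the standards still give a slope. Saturation can arrive well below the solution dissociation constant, so I won't force an isotherm. Samples on the plateau need diluting and remeasuring.

If anyone wants a simulation, I will use a permeable charged layer whose thickness goes from h0 to h, with charge density ρ = ρ0·h0/h and assumed diffusivity D = D0·h/h0. That is only qualitative, so Friday's ratio will come from the empirically calibrated concentrations.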